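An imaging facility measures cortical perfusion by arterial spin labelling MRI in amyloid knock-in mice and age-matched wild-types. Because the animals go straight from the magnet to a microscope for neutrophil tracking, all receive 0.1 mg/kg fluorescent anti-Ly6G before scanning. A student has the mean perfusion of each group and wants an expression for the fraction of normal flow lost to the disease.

The usual expression is d = 1 − M/C, where M and C are the measured model and control flows. Its flaw is that a shared injection cancels only if it multiplies both flows equally. Even non-depleting anti-Ly6G can raise flow in amyloid mice, probably by loosening adherent neutrophils, whereas wild-types have almost no blockages to clear.

Let the untreated flows be M₀ and C₀, and their fractional rises be a and w. The scanner sees M = M₀(1 + a) and C = C₀(1 + w). Hence M₀/C₀ = (1 − d)(1 + w)/(1 + a), and the untreated deficit is

D = 1 − (1 − d)(1 + w)/(1 + a).

Whenever a exceeds w, d is too small. Hypothetically, d = 0.12, a = 0.10 and w = 0 give D = 0.20.

Support comes from one model, and other laboratories' results are mixed, so measure a and w yourself. Scan age-matched mice of both genotypes before injection and at your usual delay, adjust for drift using vehicle controls, and test the genotype-by-treatment interaction. Propagate all three uncertainties and compare D with these animals' baseline deficit. In future, scan before labelling to obtain D directly.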